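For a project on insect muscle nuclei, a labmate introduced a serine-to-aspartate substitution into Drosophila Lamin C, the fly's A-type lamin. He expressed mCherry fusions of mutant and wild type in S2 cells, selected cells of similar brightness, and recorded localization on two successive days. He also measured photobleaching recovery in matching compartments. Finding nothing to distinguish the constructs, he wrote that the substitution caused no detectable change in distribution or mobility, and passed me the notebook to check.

His design supports that statement. Whenever a lamin mutant looks normal by both imaging and photobleaching, I check whether the protein is farnesylated. A lipid attached at a C-terminal CaaX motif can tether a defective lamin to the envelope, so that it appears properly placed and stably incorporated at once. Had he used the fly's B-type lamin, Dm0, I would have requested wild type and mutant with and without a functional motif.

Fly Lamin C lacks that motif, however. Its position and mobility cannot be explained by a farnesyl group of its own, and a second set of constructs would have nothing to test.

I would therefore finish the analysis in the usual way. He should tabulate nuclear, mixed and cytoplasmic cells for each day, calculate each mobile fraction as (plateau − postbleach)/(prebleach − postbleach), and show the spread beside wild type. The write-up should mention that the cells contain their own lamins, which can assist a tagged mutant in any such experiment. No further cloning is needed to report this result.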